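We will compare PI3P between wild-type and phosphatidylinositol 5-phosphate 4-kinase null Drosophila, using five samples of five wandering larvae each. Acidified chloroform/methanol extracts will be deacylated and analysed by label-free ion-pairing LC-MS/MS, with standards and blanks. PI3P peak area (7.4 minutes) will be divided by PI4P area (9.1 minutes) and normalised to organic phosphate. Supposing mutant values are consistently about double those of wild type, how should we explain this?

A doubled ratio could reflect halved PI4P. However, this kinase uses the small PI5P pool, and its loss gives little reason for bulk PI4P to fall that far. Accumulated PI5P is isobaric, but after deacylation it usually runs with or near PI4P, where it would slightly lower your ratio. Your standards can confirm this. Differential ion suppression is also unlikely to reach twofold between such similar extracts.

The normalisation deserves a check. PI3P/PI4P already cancels sample amount, so dividing again by phosphate inflates the value for smaller larvae, and these mutants tend to be smaller. A 20% phosphate deficit would contribute 1.25-fold, but explaining the whole result would require half as much phospholipid, which is unlikely. Report PI3P/PI4P and each lipid per phosphate separately.

The likeliest explanation is a real increase in PI3P, possibly somewhat less than twofold after recalculation. The kinase can phosphorylate PI3P to PI(3,4)P2 in vitro, although less efficiently than it uses PI5P, so its loss may remove a route of PI3P consumption. It could also act indirectly through PI3P synthesis or phosphatases. Rescue with wild-type versus kinase-dead enzyme would test whether catalysis is required, though not whether PI3P is the direct substrate.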